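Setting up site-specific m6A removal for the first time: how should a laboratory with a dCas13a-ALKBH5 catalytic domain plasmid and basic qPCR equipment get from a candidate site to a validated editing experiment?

I would confirm the site first, test three to five guides in easily transfected cells, and measure editing by SELECT, an elongation and ligation assay that runs on ordinary qPCR equipment. HEK293T cells suit the pilot if they methylate your transcript.

Choose an adenosine in a DRACH motif, ideally supported by GLORI or miCLIP data, on a well-expressed transcript. SELECT needs two DNA probes flanking it, Bst 2.0 polymerase, SplintR ligase and about 1 µg of total RNA per reaction. Because m6A hinders the reaction, demethylation gives more product. Always normalise to a nearby unmethylated adenosine, or changes in abundance will look like editing. The signal should rise after 24 to 48 hours with the METTL3 inhibitor STM2457 at around 5 to 10 µM. If it doesn't, revisit the probes or site.

Check your Cas13a species, since the guide scaffold must match. For LwaCas13a, use U6-driven guides with 28 nt spacers complementary to the mRNA and covering the methylated adenosine. Although ALKBH5 prefers single-stranded RNA, its catalytic domain on a short linker appears to have very little reach, so a guide even a few nucleotides away can fail. Start with positions −14 to +13, counting the site as 0, and add two shifted windows that still cover it. Reach depends on the construct, so include a flanking guide or two to check yours. Also make an inactive ALKBH5 H204A fusion, which separates demethylation from binding effects.

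In six-well plates, start with 1.5 µg of editor and 1 µg of guide plasmid, and harvest at 48 hours. Include a non-targeting guide, confirm the fusion by western blot, and treat the RNA with DNase. Repeat the best two guides in three independent transfections alongside the inactive fusion.

I would call it validated when both guides raise normalised SELECT signal only with the active enzyme, while a few m6A sites on other transcripts stay unchanged. Confirm by MeRIP-qPCR, which is also the fallback if SELECT performs poorly, though it cannot separate neighbouring sites. Then measure RNA stability or protein.

Expect partial editing. If you see none, check transfection efficiency first and enrich transfected cells, then try new guide positions, then swap between nuclear localisation and export signals.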